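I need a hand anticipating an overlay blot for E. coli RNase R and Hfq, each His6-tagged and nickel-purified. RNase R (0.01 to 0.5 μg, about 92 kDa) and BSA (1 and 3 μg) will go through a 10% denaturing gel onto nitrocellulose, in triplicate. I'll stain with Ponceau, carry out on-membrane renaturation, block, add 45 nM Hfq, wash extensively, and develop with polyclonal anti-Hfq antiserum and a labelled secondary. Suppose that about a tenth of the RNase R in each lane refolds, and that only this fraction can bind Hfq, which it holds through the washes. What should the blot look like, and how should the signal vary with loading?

I'll start with the amounts. At 92 kDa, 0.01 to 0.5 μg of RNase R is about 0.11 to 5.4 pmol, so a refolded tenth provides roughly 11 to 540 fmol of binding protein, assuming good transfer. Hfq at 45 nM supplies 45 pmol per millilitre, or 7.5 pmol of hexamer if that concentration refers to monomers. A few millilitres is therefore a comfortable excess. Each lane sees about the same free Hfq and should reach the same fractional occupancy, making bound Hfq proportional to loading. Those amounts are within ordinary immunoblot sensitivity, although the lowest could be faint.

Could the antiserum recognise RNase R directly? Both proteins carry His6, so serum raised against tagged Hfq might contain some anti-tag antibodies, and BSA would not reveal that. Such a signal would also rise with loading and could come from all the RNase R, so reactivity per molecule around a tenth of that towards bound Hfq would rival the real signal. Still, His6 is generally a weak immunogen, I have no indication that this serum recognises it or RNase R, and each retained Hfq hexamer presents many copies of the intended epitopes. I would expect bound Hfq to dominate. A duplicate strip processed without Hfq would confirm that. It would also reveal any host Hfq carried through the nickel purification, which should in any case migrate below RNase R.

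I expect a band at about 92 kDa that strengthens with RNase R loading, faint at 0.01 μg and clear at 0.5 μg. The rise should be roughly proportional across the fiftyfold range, flattening at the top if detection saturates. Refolding only a tenth lowers the overall intensity without changing that trend. The BSA lanes should show strong Ponceau bands near 66 kDa but essentially no antibody signal, while the lowest RNase R loads may be invisible by Ponceau.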